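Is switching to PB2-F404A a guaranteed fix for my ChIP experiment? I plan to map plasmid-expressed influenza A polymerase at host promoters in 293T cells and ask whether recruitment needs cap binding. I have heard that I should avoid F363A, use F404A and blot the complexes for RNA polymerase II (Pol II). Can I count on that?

Yes, the blot reveals a defect that an assembly check misses. And yes, F404A avoids that defect in at least one influenza A polymerase in 293T cells. There, both mutants form trimers, but F363A keeps less than a fifth of the normal Pol II association, while F404A matches wild type. Losing Pol II could lower promoter signal regardless of caps.

What you cannot count on is F404A being unable to bind caps. In a different strain it gives full cap-dependent reporter expression, for reasons nobody has established. Unchanged ChIP peaks might therefore just mean that it still binds well enough.

Pull down your own complexes through tagged PB1 at 42 h, beside wild type and a mock, and detect PB2 and serine-5-phosphorylated Pol II. Then compare mutant and wild type in a direct cap-binding assay and a minigenome reporter.

Send F404A chromatin for sequencing if both bands are normal and both activities are lost. Otherwise, put an independent mutant through the same tests first.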